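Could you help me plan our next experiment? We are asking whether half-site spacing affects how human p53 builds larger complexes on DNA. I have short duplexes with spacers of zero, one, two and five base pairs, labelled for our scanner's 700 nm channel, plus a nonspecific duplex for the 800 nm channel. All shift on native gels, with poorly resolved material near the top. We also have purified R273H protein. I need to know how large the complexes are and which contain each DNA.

The usual plan is to size crosslinked protein on a stained SDS gel and infer binding from a separate native shift. That cannot tell you which size carries DNA, because p53 forms ladders without it. People skip scanning the SDS gel because glutaraldehyde reacts poorly with duplexes, so they expect all the probe at the front. In fact, short duplexes travel with mildly fixed p53, and you can read both properties in one lane.

1. For each spacer, combine 2 µg p53, 100 ng test duplex and 100 ng nonspecific duplex in 50 µl. Leave for 15 minutes at 25°C. Prepare protein-only, nonspecific-only and R273H reactions alongside.
2. Add fresh glutaraldehyde to 0.025% for 20 minutes. If tetramers are poorly captured, titrate between 0.01% and 0.5%, staying low because overfixation distorts mobility.
3. Add SDS sample buffer and, as a precaution, leave the tubes unheated.
4. Separate on a 4–12% MOPS SDS gel at 150 V and 4°C until the 50 kDa marker is three-quarters down, about 3.5 hours. Unbound probe may be gone by then.
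5. Scan both channels, then stain for protein and align the images. Look for dye near 260 kDa and at further intervals of 200–250 kDa. A 20 bp duplex contributes only about 12 kDa.
6. Calculate R = double-tetramer dye / single-tetramer dye for each channel. As a rough guide, expect 0.6 for adjacent half-sites, 0.4 for one intervening base pair, and 0.25 or less for your longer spacers or nonspecific DNA.
7. Judge specificity from competition and the upper bands, since either colour can label the single tetramer. R273H should form oligomers without dye. Compare dye with stain to estimate relative loading.

We do not know whether the DNA is attached or merely trapped, or how much survives, so avoid fitting affinities. Claims about stoichiometry or geometry will need support from native gels and possibly electron microscopy.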